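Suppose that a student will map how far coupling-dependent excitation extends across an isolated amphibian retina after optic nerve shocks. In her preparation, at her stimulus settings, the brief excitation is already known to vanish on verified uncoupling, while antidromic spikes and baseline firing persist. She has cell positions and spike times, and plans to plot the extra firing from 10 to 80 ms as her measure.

Excitation and suppression after a nerve shock need not share a mechanism.

1. When is attributing the excitation to coupling risky? It is risky when that phase is untested, since it can survive a gap-junction blocker that removes suppression.

2. Does that concern apply here? No. Her excitation disappears with uncoupling while the cells still fire and the nerve still conducts, which supplies the relevant evidence.

3. How should she proceed? She should subtract each cell's baseline rate from its 10–80 ms rate and map the differences as planned.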